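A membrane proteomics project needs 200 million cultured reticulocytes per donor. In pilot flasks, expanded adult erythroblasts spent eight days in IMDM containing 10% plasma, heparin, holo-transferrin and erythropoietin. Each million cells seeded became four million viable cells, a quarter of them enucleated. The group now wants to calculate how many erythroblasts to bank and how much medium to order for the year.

Start with N erythroblasts. Division and death leave V viable cells, of which a fraction f have expelled their nuclei. Yield is therefore Y = V × f ÷ N, and a target of T reticulocytes requires T ÷ Y erythroblasts. The pilot gives Y = 1, implying 200 million banked cells before handling losses.

However, both V and f depend on the surrounding fluid. Most of that fluid is IMDM, whose salts and nutrients differ from blood, and one-tenth plasma does not compensate. Human plasma-like medium (HPLM) can raise V and approximately double f at day 8. Because these terms multiply, the required bank could shrink by half or more.

That gain has not been widely replicated, so measure Y before ordering. Grow cells from at least three donors in both bases at equal density, feeding on days 3 and 6. Give both the supplements that suffice in HPLM: 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin. Size the bank from the better day 8 yield, then calculate medium from seeding density and feeds.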